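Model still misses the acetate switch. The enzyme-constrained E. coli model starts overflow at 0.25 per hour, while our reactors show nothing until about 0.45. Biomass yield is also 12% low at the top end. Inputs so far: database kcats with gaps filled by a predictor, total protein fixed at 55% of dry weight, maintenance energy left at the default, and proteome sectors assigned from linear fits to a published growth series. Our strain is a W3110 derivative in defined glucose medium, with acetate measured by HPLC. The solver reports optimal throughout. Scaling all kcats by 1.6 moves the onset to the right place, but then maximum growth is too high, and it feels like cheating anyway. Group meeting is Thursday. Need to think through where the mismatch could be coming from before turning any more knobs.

My best bet is that respiration costs too much protein in the model, or the available enzyme pool is too small. Uniform kcat scaling is equivalent to enlarging the pool, so its failure to fit both onset and maximum growth points to the cost of respiration relative to fermentation. The low yield may just be carbon lost to premature acetate.

The quickest test is to fix growth at 0.45 with measured glucose uptake and zero acetate, relax the pool, and minimize total enzyme. Rank enzymes by required mass and compare with measured proteomics. If a few TCA or respiratory enzymes dominate, curate their kcats and subunit counts, starting with predicted values.

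If the excess is spread evenly, check the budget for a saturation factor applied twice or double-counted sectors. The borrowed fits also matter, because unused protein shrinking too slowly with growth brings overflow forward, and strains differ. A protein's slope can even change sign between datasets, putting it in the wrong sector. If onset proves sensitive to the assignments, fit other glucose-limited series separately and reassign from the mean slopes, weighted by 1/SE².

If that test is infeasible, or yield is also low below 0.25, look at maintenance and the P/O ratio. Refit maintenance from glucose uptake against growth rate below the switch, since excess ATP demand also advances overflow.

For Thursday, show the enzyme ranking and how onset, yield and maximum growth respond to 20% changes in each parameter group. If curation falls short, fit only the few most sensitive kcats, holding maximum growth out as validation.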